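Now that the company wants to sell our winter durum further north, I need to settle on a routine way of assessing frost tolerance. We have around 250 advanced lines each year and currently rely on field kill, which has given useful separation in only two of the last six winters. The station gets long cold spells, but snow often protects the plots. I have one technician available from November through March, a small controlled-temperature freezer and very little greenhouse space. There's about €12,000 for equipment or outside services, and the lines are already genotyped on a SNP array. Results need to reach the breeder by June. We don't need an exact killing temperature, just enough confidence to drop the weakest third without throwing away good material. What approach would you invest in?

I'd buy a handheld fluorimeter, such as a Pocket PEA, and freeze detached, field-hardened leaves. That suits your freezer, needs no greenhouse and should leave money for loggers and validation.

Test six to eight undamaged leaves per line twice in late winter, after weeks of frost but before spring growth, since earlier samples tend to predict survival poorly. Include hardy and tender checks in every run. Pilot temperatures around −10 to −16 °C, cool at 2 °C per hour, seed with ice and hold for four hours. Thaw cold, dark-adapt, and rank on reaction centers, trapping and electron transport per cross section (RC/CS, TRo/CS, ETo/CS).

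Combine the scores with genomic predictions, including Fr-A2 markers. Drop lines that are poor on both dates and keep borderline ones.

Leaves only approximate crown hardiness, and this bread wheat timing may not suit durum under snow, so first outsource whole-plant freezing of about 30 contrasting lines. If agreement is poor, freeze crowns from outdoor-hardened trays instead.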